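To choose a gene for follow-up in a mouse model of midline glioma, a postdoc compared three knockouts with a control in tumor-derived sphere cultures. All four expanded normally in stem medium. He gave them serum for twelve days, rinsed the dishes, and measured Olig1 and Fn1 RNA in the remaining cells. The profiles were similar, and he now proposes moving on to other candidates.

A brief serum exposure followed by lysis of the monolayer is the standard test, but it samples the time and the cells in which genotypes may differ least. Attached controls can turn off a stemness factor themselves, while rinsing removes floating cells that may retain it.

Before dropping these genes, he should let the cultures pass through the die-off:

1. Put one million cells that have never seen serum into each T25, using DMEM/F-12 with 10% FBS and no stem supplements.
2. Feed without passaging, and put floating cells back each time.
3. At weeks four to five, count newly formed floating spheres in ten random fields, across three independent runs. This is the decisive measurement, since controls may rebound while a knockout stays flat.
4. At week 10, extract floating and attached populations separately for RNA and target protein.

This behavior is known mainly from a couple of H3K27M lines and may not carry over to his mouse cells. He should pilot the control first. If it yields no spheres within a few months, the readout cannot rank his candidates.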